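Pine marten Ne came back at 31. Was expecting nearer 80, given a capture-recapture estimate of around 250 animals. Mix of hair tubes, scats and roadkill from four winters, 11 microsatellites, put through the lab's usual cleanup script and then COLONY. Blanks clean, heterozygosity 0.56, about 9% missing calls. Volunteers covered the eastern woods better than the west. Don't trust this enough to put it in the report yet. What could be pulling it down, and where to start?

My best bet is repeat samples of the same marten surviving cleanup through allelic dropout, then being counted as siblings. Check in this order:

1. Find genotypes differing at only one or two loci, ignoring missing calls. Retype or merge them, and check what the script removes (true relatives should stay).
2. Pooling winters lets parents and offspring pass as siblings. Rerun by winter, with known adults as candidate parents.
3. Your modest panel can create false sibships. Use measured error rates, and add loci if assignments are weak.
4. Eastern families may be overrepresented, so subsample evenly by area.

Cross-check with linkage disequilibrium in NeEstimator. If 31 holds, report it with its interval, since 12% of census size is biologically plausible.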